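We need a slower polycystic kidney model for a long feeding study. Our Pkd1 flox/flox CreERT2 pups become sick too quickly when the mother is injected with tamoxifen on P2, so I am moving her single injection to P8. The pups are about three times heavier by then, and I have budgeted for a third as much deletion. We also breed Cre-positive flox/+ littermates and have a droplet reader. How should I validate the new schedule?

Budget for 1% deletion or less. Measured Pkd1 deletion can decline far more sharply than the pups grow, so your estimate could be about ten times too high. Late values are poorly established, which makes a pilot essential.

1. Induce several litters on each of P2, P4 and P8, and measure kidney Pkd1 in the flox/+ pups. Include uninduced controls. Try a reduced dose on P2 as well, since that may give you the slower disease.

2. Count amplicons inside and outside the floxed segment, loading 100 ng per 25 µL. Calculate percent deletion as 200 × (1 − R/R0), where R is inside/outside and R0 is the wild-type ratio. At 1%, R moves by just 0.005, which ordinary noise will hide.

3. Run a calibrated recombined-junction assay for all three days, because excised circles can retain the inside amplicon and make deletion look lower. At 1%, a well receives about 170 deleted copies. Combine wells until you have counted at least 100 positives.

Choose the day and dose for the feeding study from those measurements.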